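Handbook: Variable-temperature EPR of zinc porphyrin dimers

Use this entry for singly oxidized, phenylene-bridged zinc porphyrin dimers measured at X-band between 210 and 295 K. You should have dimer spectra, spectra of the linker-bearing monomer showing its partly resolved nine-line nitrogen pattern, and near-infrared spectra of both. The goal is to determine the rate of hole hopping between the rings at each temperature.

1. Check that the near-infrared bands support hopping, because coherent delocalization also narrows EPR spectra.
2. Fit the monomer's ¹⁴N couplings. Continue even if halving them fits the dimer at unchanged width, since narrowing from proton averaging can cancel broadening from finite hopping.
3. Record frozen-solution ¹H ENDOR of both compounds. Agreement supports transferring couplings.
4. Simulate the ENDOR from DFT, adjusting the core spin fraction if needed, because DFT can exaggerate linker spin.
5. Exchange the largest isotropic proton couplings alongside nitrogen, each active only on the occupied site. Nitrogen-only models miss up to √2 narrowing of the proton contribution and can fail or overestimate rates.
6. Refit the monomer's residual width at each temperature with this model at negligible exchange, so protons are counted once.
7. Fix those widths and fit only k. Gauge uncertainty from a 5% rise in root-mean-square deviation.
8. Exclude temperatures where a similarly sized, delocalized dimer broadens, because tumbling interferes there.
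9. Repeat without protons to measure your bias, since the supporting evidence is limited.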